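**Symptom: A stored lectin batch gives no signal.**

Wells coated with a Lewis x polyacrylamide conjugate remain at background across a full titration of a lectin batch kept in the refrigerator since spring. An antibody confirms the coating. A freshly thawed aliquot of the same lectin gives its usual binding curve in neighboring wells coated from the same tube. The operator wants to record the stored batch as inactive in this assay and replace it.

**Action:** Record the failure and replace the batch.

Blank wells can mislead when a protein meets an untried conjugate, because a glycan may bind on one carrier and appear negative on another. Such cases call for both albumin and polyacrylamide forms, a 4°C run and natural material before non-binding is reported.

Here, the fresh aliquot binds that very conjugate on the same plate. The glycan is therefore displayed in a way this lectin can use, and the fault lies with the stored batch. One carrier is sufficient.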